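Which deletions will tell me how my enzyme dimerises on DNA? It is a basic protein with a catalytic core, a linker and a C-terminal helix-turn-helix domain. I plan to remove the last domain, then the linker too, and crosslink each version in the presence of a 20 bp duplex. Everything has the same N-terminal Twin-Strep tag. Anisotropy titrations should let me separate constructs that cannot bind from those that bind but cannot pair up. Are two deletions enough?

Two will do for a start, but cut the tags off first. Your sorting depends on those affinities, and matching tags need not have matching effects.

There is a basic DNA-binding enzyme in which an N-terminal Twin-Strep tag with an enterokinase site makes the helix-turn-helix deletion bind short DNA roughly sixfold more weakly than the whole protein. Without tags, that deficit vanishes at 20 bp and appears only on longer duplexes. If yours behaves similarly, you could discard a perfectly good binder and misread its lack of dimers.

Purify all three untagged proteins the same way, removing carried-over nucleic acid. Titrate them against 1 nM labelled duplexes of 20, 40 and 60 bp. Use those curves to choose crosslinking conditions with comparable DNA occupancy, and include controls without DNA. If you follow up in cells, try each construct tagged at either end, since tag position can change a deletion's apparent effect there.

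Shortlist a region as needed for dimerisation only when the untagged deletion occupies DNA and still fails to pair.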